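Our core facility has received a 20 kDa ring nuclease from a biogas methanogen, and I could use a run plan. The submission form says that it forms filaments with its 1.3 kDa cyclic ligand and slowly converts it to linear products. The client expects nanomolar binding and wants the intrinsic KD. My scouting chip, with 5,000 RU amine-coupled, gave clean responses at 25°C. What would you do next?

Make protein density your main variable. On the scouting chip, adjacent subunits may form active enzyme, whose departing products look like dissociation. This multiplies KD by roughly 1 + f × kcat/koff, with f the fraction of bound ligand in active oligomers. For a tight binder, even slow cutting can cause a many-fold error, and filament formation may add no visible tightening.

Request a non-cleavable analogue, with HPLC confirmation that it withstands the enzyme. Build six surfaces using twofold dilutions from 1 µM protein downwards. Check the expected signal using Rmax = immobilised RU × ligand mass/protein mass, so 200 RU would give you 13 RU.

Run both compounds everywhere by single-cycle kinetics, using threefold steps from 0.1 to 200 nM, 120 s injections and 600 s dissociation. Send the client the native KD where it flattens at low density, checked against the analogue. If signal fails first, send an upper bound, with the analogue as a surrogate whose modification may affect binding.

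This approach rests on limited evidence. If the analogue also shifts with density, investigate avidity or mass transport.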